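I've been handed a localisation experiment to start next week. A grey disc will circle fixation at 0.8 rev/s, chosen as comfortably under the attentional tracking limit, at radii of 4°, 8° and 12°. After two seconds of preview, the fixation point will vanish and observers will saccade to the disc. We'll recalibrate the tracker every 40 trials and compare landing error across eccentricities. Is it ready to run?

Tracker drift is the obvious worry, but recalibrating that often should take care of it.

What bothers me more is where the speed came from. It was borrowed from a limit on keeping track of something, whereas we will be scoring a movement towards it. If the means of answering gives out before the ability being tested, its failures get entered as findings about that ability.

So I need the limit for saccades themselves. They undershoot revolving targets at rates that attention handles easily, even with our length of preview. The cause is unsettled, but the loss seems to go with linear speed, 2πRf, more than with revolution rate. Our discs would move at 20, 40 and 60°/s, so I'd expect gains, meaning amplitude over radius, of about 0.85, 0.76 and 0.70. We would report that localisation worsens in the periphery, having also tripled the speed on the way out.

It isn't ready, then. I can tolerate a gain of 0.85, which puts my ceiling near 20°/s. Dividing by 2πR gives 0.8, 0.4 and 0.26 rev/s for the three orbits. If we must have one rate throughout, it has to be 0.26.

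The scaling is only approximate, so I'll first pilot stationary discs and 10, 20 and 30°/s at every radius. I'll blank the disc at saccade onset and use no acceptance window, since that would hide the short landings. Then I'll refit gain, test whether radius adds anything beyond linear speed, and adjust the three ceilings.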